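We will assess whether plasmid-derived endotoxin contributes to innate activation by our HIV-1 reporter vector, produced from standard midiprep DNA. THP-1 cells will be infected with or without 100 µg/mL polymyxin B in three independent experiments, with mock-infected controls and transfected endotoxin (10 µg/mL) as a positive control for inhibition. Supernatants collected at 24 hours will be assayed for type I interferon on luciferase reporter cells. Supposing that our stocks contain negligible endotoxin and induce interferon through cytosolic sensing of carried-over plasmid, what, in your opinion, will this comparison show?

The vector should induce about the same amount of type I interferon with and without polymyxin B, with both conditions above mock. Any response to the transfected endotoxin should fall with the drug.

Polymyxin B neutralises endotoxin by binding lipid A. If the stocks contain negligible endotoxin, there is essentially no such stimulus to remove. Carried-over plasmid reaching the cytosol will still activate cGAS, which signals through STING, TBK1 and IRF3, and none of these steps requires lipid A.

Could polymyxin B dampen DNA sensing or interferon production generally, and so falsely implicate endotoxin? The concentration is high, so some nonspecific effect is possible. To change the conclusion, however, it would have to remove much of the response by intercepting the DNA, blocking intracellular signalling or killing the cells. This highly charged peptide crosses mammalian membranes poorly, and it is not an established inhibitor of the cGAS pathway. A small shift is therefore more plausible than loss of induction. General suppression would also push the signal down, so it would complicate the interpretation of a reduced response but would not explain a preserved one.

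The positive control makes that preserved response informative, since inhibition of 10 µg/mL endotoxin would demonstrate activity against far more than your stocks contain. Similar vector responses across the three experiments would support the conclusion that endotoxin contributes little to the interferon signal, although this comparison alone would not identify plasmid as the trigger.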